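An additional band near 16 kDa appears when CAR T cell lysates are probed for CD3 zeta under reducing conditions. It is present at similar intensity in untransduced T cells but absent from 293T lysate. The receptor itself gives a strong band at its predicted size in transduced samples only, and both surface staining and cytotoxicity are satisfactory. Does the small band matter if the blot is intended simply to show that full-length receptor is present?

No. The small band is almost certainly endogenous CD3 zeta, which runs at about 16 kDa when reduced. Its equal intensity in untransduced T cells and absence from 293T cells are exactly what you would expect, and the larger band specific to transduced samples shows that full-length receptor is present.

You can use the blot as it is. For the figure:

- Show the untransduced lane beside the transduced samples, with size markers.
- Keep both bands in view and label them as CAR and endogenous CD3 zeta.
- State in the legend that samples were reduced and that the antibody recognizes the cytoplasmic region shared by both proteins.

The small band even serves as a handy internal control, showing that the untransduced lane contained T cell lysate.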